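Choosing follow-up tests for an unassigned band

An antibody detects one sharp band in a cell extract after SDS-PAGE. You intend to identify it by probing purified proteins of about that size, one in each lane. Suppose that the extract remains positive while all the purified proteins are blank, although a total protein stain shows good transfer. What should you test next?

A band on a denaturing blot does not prove that the epitope lies on one polypeptide. The nanobody chromatibody produces a band near 15 kDa, yet it recognizes the H2A–H2B heterodimer and neither histone separately. ELISA shows that specificity reproducibly. The blot observation has not been quantified, and its reach to other antibodies, other complexes or widely separated partners is unknown.

Blank single lanes therefore do not eliminate a candidate that has a natural partner. Repeat the blot with the assembled pair, each subunit in a matching amount and the positive extract. Lacking the complex, try an equimolar mixture under the original gel conditions, remembering that it is an unproven substitute.

If only the pair reacts, incubate each blotted subunit with and without its soluble partner before probing. Also run an ELISA on the subunits and the assembled complex, coated at 10 µg/ml. Name the complex when both tests show that the partners are needed together. If the pair is blank too, run a native binding assay before turning to modifications, variants or other proteins.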